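Energy transfer between fluorescent tags lets us watch two of the three proteins that drive transmitter release come together. Cut the untagged third protein and release stops, yet nerve terminals still show the signal, probably because the remaining two still pair. You could easily call a silenced terminal ready to fire.

Plant geneticists meet something similar when testing whether DNA repair has been restored. Chromosomes can look whole in the first meiotic division and fall to pieces in the second, probably because sister chromatids were holding the fragments in place.

Both observations are made short of the step that exposes failure, so both make things look too good.

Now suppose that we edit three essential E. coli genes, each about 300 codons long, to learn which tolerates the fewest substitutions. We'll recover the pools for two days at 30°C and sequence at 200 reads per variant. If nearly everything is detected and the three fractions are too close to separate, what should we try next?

You may want more reads, but these would only measure presence more precisely, and presence is again short of the deciding step. A detected variant is our glowing terminal or intact-looking chromosome. The step it hasn't faced is prolonged growth. Damaged variants can ride out recovery, probably thanks to spare enzyme capacity, and each gene sheds them at its own pace. Our fractions would be too high by unequal amounts, which could hide a real difference.

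Meiosis supplies a recognisable stage at which to score. Here we have to find one. Grow the libraries overnight, split each into three cultures, and passage for about 15 generations, carrying roughly 1,000 edited cells per variant. At 0, 5, 10 and 15 generations, plot the share of edits with fewer than ten reads. Keep going if any curve is climbing, and compare the genes at the same generation once all have levelled off.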